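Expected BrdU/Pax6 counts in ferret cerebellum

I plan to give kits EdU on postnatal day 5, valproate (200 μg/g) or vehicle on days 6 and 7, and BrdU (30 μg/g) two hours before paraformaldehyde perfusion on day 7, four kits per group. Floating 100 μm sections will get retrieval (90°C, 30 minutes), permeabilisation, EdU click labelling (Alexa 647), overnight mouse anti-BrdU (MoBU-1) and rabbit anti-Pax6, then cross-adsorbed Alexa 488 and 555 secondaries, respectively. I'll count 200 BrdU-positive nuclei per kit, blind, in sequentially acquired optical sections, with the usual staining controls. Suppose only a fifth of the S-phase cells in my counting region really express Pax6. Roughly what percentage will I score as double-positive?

You should score roughly 20%, or about 40 of the 200 nuclei in each kit. Counting variation alone will put most kits between about 14% and 26%, and a four-kit mean between about 17% and 23%, with any real differences between animals adding to that spread.

A two-hour pulse labels cells that are in S phase or have only just left it. There is little time for them to divide or change their Pax6 expression, so the BrdU-positive nuclei are a fair sample of the population you are asking about.

The figure would be inflated if the BrdU signal also appeared in the Pax6 channel, or the reverse. That would require substantial spectral leakage or a secondary antibody binding the wrong primary. Your primaries come from different species, the secondaries are cross-adsorbed, and Alexa 488 and 555 separate well with sequential acquisition. Any leakage strong enough to turn a negative nucleus positive would be evident in your single-stain controls. Optical sectioning also lets you distinguish a double-labelled nucleus from two lying one above the other.

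The earlier EdU should not distort the count either, because MoBU-1 does not appreciably recognise it, and its Alexa 647 label is read in a separate channel. Expect about one BrdU-positive nucleus in five to be Pax6-positive.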